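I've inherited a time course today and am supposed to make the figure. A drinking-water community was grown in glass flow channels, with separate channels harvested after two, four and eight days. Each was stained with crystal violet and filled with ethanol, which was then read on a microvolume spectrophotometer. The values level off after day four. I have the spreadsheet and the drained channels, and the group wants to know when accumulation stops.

Calling day four the plateau could mistake poorer extraction for halted growth. Older films might withhold more dye from ethanol, flattening even a very precise curve. I don't know that age does this, but the channels can tell me. I'll fill every one with 10% (v/v) acetic acid, using the earlier volume, wait an hour, and read at 570 nm against fresh acid. Standards in each solvent will let me plot both dye masses and their sum by day. I'll believe that staining levels off only if the sum does too.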